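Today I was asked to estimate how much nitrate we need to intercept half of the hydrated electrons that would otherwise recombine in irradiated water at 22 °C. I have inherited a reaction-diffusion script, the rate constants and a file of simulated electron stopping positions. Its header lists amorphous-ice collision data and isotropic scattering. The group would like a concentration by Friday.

I should rebuild those positions with liquid-derived elastic scattering before calculating any concentration. Treating ice values as isotropic momentum transfer was legitimate, but they turn electrons too slowly for the liquid, especially below 20 eV. Inflated separations would make recombination look slower, so I would probably recommend too little nitrate. Multiplying the old table cannot put all energies right.

I will take λ_el from liquid-microjet measurements and ab initio calculations, then use σ_el = 1/(nλ_el) with n = 33.4 nm⁻³. The accompanying dσ/dΩ, weighted by sin θ, accumulated and inverted, gives my polar angles. Azimuths are uniform. I need σ_el(1 − ⟨cos θ⟩) to reproduce liquid momentum transfer.

Not every lab finds that this works, so I want two checks of my own. Distances below 2.5 eV should match photoinjection, and those at 8–14 eV should approach the radiolysis root-mean-square value of 7–8 nm. After repeating that comparison with our full secondary spectrum, I can scan nitrate concentrations until recombination halves.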